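Counting orange fluorescence on filters is meant to reveal how many diatoms house the cyanobacterium Richelia. In some blooms, however, the symbiont glows red like its host's chloroplasts, for unknown reasons, and occupied cells appear vacant. More filters would only repeat the error, because replication cannot recover what a test systematically overlooks.

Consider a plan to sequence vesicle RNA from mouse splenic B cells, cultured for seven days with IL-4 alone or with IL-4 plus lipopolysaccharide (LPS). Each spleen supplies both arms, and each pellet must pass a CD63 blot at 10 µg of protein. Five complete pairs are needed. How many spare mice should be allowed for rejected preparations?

Spares cover random failures, but an entry test resting on one trait can exclude an entire class. CD63 is the orange glow here, and the IL-4-only vesicles are the overlooked symbionts, although no shared mechanism is implied. That arm would keep failing, wasting mice and suggesting that it yields no vesicles.

Detectable markers depend on the stimulus. CD63 is strong with LPS plus IL-4, but IL-4 alone reliably gives only CD9, and neither CD63 nor CD81. Qualify both arms with CD9, using 10 µg in non-reducing buffer. Require a band above processed cell-free medium, and no calnexin, a debris marker that the cell lysate must show. Pilot that rule in both arms before budgeting spares for the remaining failures.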